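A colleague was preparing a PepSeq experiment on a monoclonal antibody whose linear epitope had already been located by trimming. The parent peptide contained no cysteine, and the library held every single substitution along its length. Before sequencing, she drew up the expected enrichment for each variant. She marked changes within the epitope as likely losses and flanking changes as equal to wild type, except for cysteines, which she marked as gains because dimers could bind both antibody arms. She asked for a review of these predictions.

The parent has no cysteine, so every cysteine variant carries a lone one. In this assay, that tends to lower enrichment even far from the epitope, and those predictions should be changed to losses. Disulfide formation might be responsible, but that explanation is untested.

The other flanking predictions need much wider margins. No other amino acid has a consistent direction, yet individual variants can land well above or below wild type with the epitope intact.

Once triplicate Z scores are available, she should group the flanking variants by the amino acid introduced and compare each group with the wild-type range. The median of cysteine-variant Z divided by wild-type Z estimates the penalty. The spread of the other variants shows how far context alone moves the signal. This check matters because the expectation rests on very few antibodies.

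She should call a position critical only if most substitutions abolish binding, and verify that it lies within the trimmed epitope. A loss with cysteine alone never establishes a contact.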